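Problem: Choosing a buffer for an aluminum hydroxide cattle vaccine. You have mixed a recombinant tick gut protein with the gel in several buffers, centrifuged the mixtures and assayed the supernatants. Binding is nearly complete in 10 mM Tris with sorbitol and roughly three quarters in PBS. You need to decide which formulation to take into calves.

The usual choice is the buffer that binds the most protein, but adsorption does not rank potency. A nearly salt-free formulation can bind almost everything and still immunize poorly, perhaps requiring around ten times more antigen.

**Check:** Calculate the final ionic strength, I = ½Σcz², from each ion's concentration c and charge z, allowing for dilution by the gel. Your Tris supplies under 10 mM, and sorbitol supplies nothing.

**Remedy:** Prepare the Tris formulation with 140 mM NaCl in the final mixture. Remeasure adsorption, confirm that conformational epitopes survive, and standardize mixing and holding times. Keep PBS as an alternative, since three quarters bound is acceptable. Compare candidates in animals at a fixed aluminum dose, using about three antigen doses spanning a hundredfold range, and choose by antibody response. If you can test only one, use Tris with NaCl.

**Limits:** Evidence for the salt effect is narrow and comes from mice. Include the low-salt version to check it in cattle, and watch for protein that desorbs or precipitates in salt.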